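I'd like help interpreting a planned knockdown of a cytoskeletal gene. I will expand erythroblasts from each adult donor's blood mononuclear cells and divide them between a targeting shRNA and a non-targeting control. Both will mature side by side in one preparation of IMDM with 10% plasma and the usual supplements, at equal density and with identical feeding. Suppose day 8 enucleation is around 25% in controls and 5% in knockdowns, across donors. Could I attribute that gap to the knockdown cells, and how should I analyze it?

Yes, you could, and the ordinary paired comparison is the right analysis.

The basal medium becomes a rival explanation when someone blames cells for a low absolute figure, or compares cultures grown in different bases. Adult erythroblasts like yours reach only about a quarter enucleated by day 8 in IMDM, whereas over half enucleate in human plasma-like medium. Your two groups, however, share one preparation of medium, so a difference in base cannot account for the gap. Your supposed control value is also ordinary for IMDM. Proceed as follows.

1. Confirm that the target is reduced in the knockdown cells, and handle the control identically during transduction and any selection.
2. Seed and feed the pairs together, as you propose, and harvest each pair in the same session.
3. Count viable cells on day 8. Exclude extruded nuclei, which are under 7 µm, so that they do not inflate the totals.
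4. Stain for CD235a and with DRAQ5, and score CD235a-positive, DRAQ5-negative cells as enucleated. Apply the same gates to both groups.
5. Examine cytospins to confirm that the gated fractions agree with what you see under the microscope.
6. Multiply cell count by enucleated fraction to obtain reticulocyte yield. Report all three quantities, so that readers can see whether the knockdown also reduces cell numbers.
7. Calculate the knockdown-to-control difference within each donor, and summarize it with donors as the replicates.

Word the conclusion as reduced enucleation on day 8 under your culture conditions, because a single time point cannot distinguish a delay from a lasting block. As with any shRNA, a second hairpin or a rescue is the usual way to tie the effect to the intended gene.

You do not need a comparison of media to answer this question. Keep your IMDM, run the pairs, and attribute a consistent gap to the knockdown cells.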